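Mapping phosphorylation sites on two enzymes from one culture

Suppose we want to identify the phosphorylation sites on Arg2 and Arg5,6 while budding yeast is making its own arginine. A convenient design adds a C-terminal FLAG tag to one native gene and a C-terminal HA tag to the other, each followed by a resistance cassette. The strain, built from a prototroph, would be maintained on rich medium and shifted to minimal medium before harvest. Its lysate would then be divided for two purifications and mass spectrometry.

The design assumes that the finished strain still makes enough arginine, and testing the tags individually cannot establish this. In one prototrophic Saccharomyces cerevisiae background, and possibly others, either tag alone leaves plate growth unchanged, yet cells carrying both need added arginine. Rich medium conceals the requirement. A phosphorylation map made after the shift could thus describe starving cells.

First consider whether a shared culture is necessary. Site mapping can usually be done with each protein purified from its own single-tagged strain, and that is the preferred design. Where both must come from the same cells, proceed as follows.

1. Obtain two independent double-tagged isolates and verify both integrations in each.
2. Grow them alongside the untagged strain and both single-tagged strains, all otherwise of the same genotype.
3. Wash the cells to remove carried-over nutrients, adjust to OD600 0.5 and prepare tenfold dilutions.
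4. Spot 3 μL of each dilution on minimal agar and on the same agar containing 1 mM arginine. Incubate the plates together.
5. Accept the pair if both isolates grow like the controls. Set it aside if either is weaker without arginine.

Repeat the comparison in every genotype to be mapped, including kinase deletions, because a pass does not transfer. Loss of the mitochondrial S-adenosylmethionine transporter Sam5 illustrates this. In that mutant, cells tagged on Arg2 and Arg5,6 grow unsupplemented, whereas individually tolerated tags on Arg7 and Arg5,6 together cause auxotrophy.

If a failing pair is indispensable, moving or exchanging one tag is worth attempting, but it is not a demonstrated cure, and the rebuilt strain must pass the same plates. Any claim linking a site to pathway output also requires a flux measurement, since normal colonies do not establish normal flux.

For the present aim, a list of sites on each enzyme, grow two single-tagged cultures and purify one protein from each.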